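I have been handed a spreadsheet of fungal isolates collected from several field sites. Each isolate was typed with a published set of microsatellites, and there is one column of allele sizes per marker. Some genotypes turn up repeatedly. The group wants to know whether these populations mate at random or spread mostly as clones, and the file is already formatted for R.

Tables like this often come from primers developed on separate DNA fragments, with no genome to show where they sit. Two columns can therefore describe one place. In the *Lecanosticta acicola* panel, MD11 is inside MD1 and MD6 overlaps MD10, so ten markers give eight independent loci at most.

That matters because the test of the standardized index of association, r̄d, shuffles every column separately. Overlapping markers stay together through sex, so I could mistake their association for clonality, even after clone correction.

My first job is to align the primers to an assembly and group nested, overlapping or adjacent markers. I will keep the most reliably scored member of each group. Only then will I redefine genotypes, check that the genotype accumulation curve flattens, and clone-correct. I will run poppr's `ia` with 999 permutations on full and corrected data, rely mainly on the latter, and repeat with the alternative markers.

If there is no assembly, `pair.ia` can flag suspects, but dropping those counts only as a sensitivity analysis.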